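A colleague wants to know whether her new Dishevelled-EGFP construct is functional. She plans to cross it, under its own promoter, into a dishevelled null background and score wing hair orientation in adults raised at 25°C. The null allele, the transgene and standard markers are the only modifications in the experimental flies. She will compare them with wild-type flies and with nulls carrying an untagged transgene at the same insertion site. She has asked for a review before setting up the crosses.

The plan is sound. A rescue involving tagged Dishevelled needs extra scrutiny when the tagged protein is suddenly taken away. Pulling it to mitochondria with a nanobody releases Prickle from junctions even when untagged Dishevelled is present, and the release reaches cells distal to a clone. Experiments of that kind need samples taken immediately and an hour later, with several partners examined inside and around the clones.

Her flies contain no nanobody or protease. The fusion protein is available throughout development, and nothing sequesters or removes it. She is asking whether it can do the normal protein's job, which ordinary complementation answers. She can proceed as follows.

First, set up the crosses so that markers unambiguously identify null animals carrying the transgene. Since dishevelled is on the X chromosome, hemizygous males are convenient. Raise all groups on the same food at the same temperature, and match transgene copy number between the tagged and untagged lines.

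Second, count the surviving progeny of each genotype. The null is lethal, so recovery of adults already shows some function, although polarity needs its own assessment.

Third, mount wings from several independent crosses, matching sex across groups. Photograph the same regions of each wing and hide the genotypes from the person scoring them.

Fourth, measure hair direction relative to the long axis of the wing, and note swirls or multiple hairs. Summarize each animal separately, so that thousands of hairs from one fly are not treated as independent observations.

Finally, compare the tagged line with both references. The untagged transgene shows how complete a rescue that promoter and insertion site can deliver, so a shortfall confined to the EGFP line would point to the tag.

If hairs point distally as consistently as in the references, she should take the rescue at face value and accept the construct as functional for wing polarity. She can set up the crosses as written.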